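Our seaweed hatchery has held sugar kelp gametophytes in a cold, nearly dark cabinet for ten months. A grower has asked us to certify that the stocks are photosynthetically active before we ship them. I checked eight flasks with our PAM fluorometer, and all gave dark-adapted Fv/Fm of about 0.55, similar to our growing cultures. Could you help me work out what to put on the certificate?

Run rapid light curves before you sign it. Long-stored algae can keep a normal Fv/Fm without measurable electron transport, because the ratio never tests sustained electron flow under light. Whether kelp often behaves this way is uncertain, so measure your growing cultures alongside the stocks.

1. Dark-adapt every sample for 15 minutes and read Fv/Fm.
2. Apply nine increasing light steps of 20 seconds each, reaching an irradiance that saturates the growing gametophytes.
3. At each irradiance E, use the fluorescence F and pulse maximum Fm′ to calculate relative transport, rETR = 0.5 × E × (Fm′ − F)/Fm′.
4. Where there is a response, fit rETR = E/(aE² + bE + c), and report the maximum, 1/(b + 2√(ac)), beside that of the growing cultures.
5. Where there is none, verify the instrument with filtered medium and active gametophytes.

Certify only flasks with measurable transport. The others may be dormant, so return them to growth conditions and retest for at least a week. Your present readings support only the statement that variable fluorescence remains detectable.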